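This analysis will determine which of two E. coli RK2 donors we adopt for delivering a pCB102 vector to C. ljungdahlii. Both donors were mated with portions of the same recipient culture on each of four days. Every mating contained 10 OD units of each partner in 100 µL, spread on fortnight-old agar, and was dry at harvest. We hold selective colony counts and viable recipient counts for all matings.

We will compare the donors directly. Plate moisture can distort such a comparison when fresh agar, large volumes or bagging leave some matings wet and suppress transfer. Here every concentrated mixture dried on equally aged agar, so no moisture adjustment or repeat is needed.

For each mating, we will divide transconjugants by viable recipients after correcting for dilution. We will calculate the log ratio of the donors' frequencies within each day and report the back-transformed mean with its 95% confidence interval. A clear difference will decide which donor we adopt.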